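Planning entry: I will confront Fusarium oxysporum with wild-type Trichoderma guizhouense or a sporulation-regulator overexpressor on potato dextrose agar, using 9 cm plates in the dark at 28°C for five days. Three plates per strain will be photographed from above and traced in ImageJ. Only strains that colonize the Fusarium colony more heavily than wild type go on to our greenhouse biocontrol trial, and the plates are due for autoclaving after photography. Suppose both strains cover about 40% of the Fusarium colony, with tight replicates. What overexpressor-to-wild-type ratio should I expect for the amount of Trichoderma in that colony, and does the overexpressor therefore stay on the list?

An overhead tracing measures the area over which Trichoderma is visible, whereas the selection rule concerns how much of it occupies the Fusarium colony. The two agree only if both strains put similar amounts of material beneath each unit of traced area. Tight replicates establish that the outline is reproducible, without testing that assumption.

The medium, temperature and plate size are shared and are unlikely to create a false tie, particularly since 40% coverage is well below the ceiling. The genetic manipulation is different. A sporulation regulator can also change branching, aerial growth, secondary metabolism and mycoparasitism. The overexpressor could form a denser mat, or penetrate the host more extensively, behind an identical front. It could equally divert resources from hyphae into spores.

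Sporulation also supplies much of the color by which Trichoderma is recognized. Darkness tends to limit conidiation in wild type, and the overexpressor may escape that restraint, so the photographs could reveal different fractions of each strain. Pale hyphae within Fusarium mycelium would be missed in either case. Equal coverage is therefore compatible with a severalfold difference in amount, and dividing 40 by 40 gives only an area ratio.

The missing information is still in the plates, and autoclaving would destroy it. Species-specific qPCR on the excised Fusarium colony would detect Trichoderma throughout its depth. Conidia contain DNA too, however, so a heavy surface crop could masquerade as greater invasion unless it is removed. Reporting Trichoderma copies per whole colony also avoids inflating the result merely because Fusarium has been killed.

No dependable biomass ratio follows from these photographs, and it should not be recorded as 1. Keep the overexpressor on the list pending measurement. Before autoclaving, excise each Fusarium colony, rinse off loose conidia identically, and quantify Trichoderma by qPCR, advancing the strain only if it exceeds wild type. That coverage cannot settle this is nearly certain; whether the overexpressor is better remains unknown.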